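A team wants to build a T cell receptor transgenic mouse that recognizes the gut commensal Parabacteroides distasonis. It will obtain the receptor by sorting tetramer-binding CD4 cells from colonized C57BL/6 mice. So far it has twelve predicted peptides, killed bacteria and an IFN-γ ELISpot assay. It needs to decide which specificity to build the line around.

Question 1. Why not inject bacteria and choose among the peptides that recall a response?

Answer. That may find a dominant epitope, but the response is probably shared among so many targets that good candidates can remain at background. The team could reject the very peptide needed to sort its cells.

Question 2. What should it do instead?

Answer. It should immunize with individual peptides in adjuvant to expand rare cells, then test natural processing with whole killed bacteria. Day 12 CD4 cells are cultured with irradiated naive splenocytes and either bacteria, peptide or medium. Once medium counts are subtracted, both responses must be higher than in adjuvant-only animals. Relying on peptide recall alone could yield a receptor that ignores the commensal.

Question 3. Does passing justify cloning a receptor?

Answer. It does not, because cultured bacteria may differ from those in the gut, and the screen's record covers a single species. The team should make tetramers for two passing candidates and enrich mesenteric node binders. Cloning should wait until colonized mice show more CD44-high CD4 binders than sham mice, with minimal CD8 staining.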